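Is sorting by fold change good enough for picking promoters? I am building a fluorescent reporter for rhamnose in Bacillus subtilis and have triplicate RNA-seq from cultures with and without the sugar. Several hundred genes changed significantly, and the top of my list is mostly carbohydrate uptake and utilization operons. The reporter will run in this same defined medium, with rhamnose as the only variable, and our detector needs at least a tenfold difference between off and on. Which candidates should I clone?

Yes, sort by fold change and start at the top.

You would need something more if you were asking which pathways respond unusually strongly relative to their normal behavior. Bacterial genes differ in transcriptional plasticity, their tendency to vary across conditions, so a raw ranking can bury a remarkable shift in a usually steady pathway. For that question, people estimate plasticity from a broad same-species compendium and regress it out before enrichment.

Your detector's tenfold requirement settles the matter, because the actual size of the change is what you need. A gene that doubles when it normally never moves might earn an excellent adjusted score and still make a useless reporter. A wide natural range is an asset for you.

Keep significant genes with a log2 fold change above about 3.3, preferably well above, using shrunken estimates so that low counts do not fool you. Favor those with low basal expression and substantial induced expression. Group them into operons, clone the promoters upstream of several first genes, and measure fluorescence across rhamnose concentrations, since transcript ratios do not always carry over to a reporter.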